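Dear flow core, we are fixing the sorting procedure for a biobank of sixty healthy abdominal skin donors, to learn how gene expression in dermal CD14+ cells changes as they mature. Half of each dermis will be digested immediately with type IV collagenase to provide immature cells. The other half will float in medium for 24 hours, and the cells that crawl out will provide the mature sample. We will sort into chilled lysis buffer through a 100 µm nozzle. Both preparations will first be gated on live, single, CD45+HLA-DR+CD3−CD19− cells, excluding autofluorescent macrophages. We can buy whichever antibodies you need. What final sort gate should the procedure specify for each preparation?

We want maturation to be the main difference between the two tubes, so we should ask what else each step changes. The wide nozzle and chilled lysis buffer are gentle and common to both. Collagenase carries some protease activity, but type IV is relatively sparing of surface markers, and CD14 and CD1c should remain usable. Digestion and culture will each leave a transcriptional signature, which limits interpretation but is not something a gate can repair.

The crawl-out step matters more, because it selects cells as well as maturing them. Digestion releases cells whether or not they can migrate, whereas the medium collects only those that leave. If the CD14+ population contains types with different mobility, a plain CD14 gate compares different mixtures. Sixty donors would only make that false maturation signature more statistically convincing.

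Does excluding autofluorescent cells settle this? It removes the conspicuous resident macrophages, but the remainder still includes CD1c-negative, macrophage-like cells alongside CD1c+CD11c+ cells with dendritic character. We would expect the latter to emigrate more readily, although laboratories report mixed results on this point. Macrophage genes could then seem to switch off with maturation simply because the cells expressing them stayed in the tissue. We therefore need to narrow the digested sample to the likely counterparts of the emigrants, and apply the same definition to both.

Could we add CD83 or CCR7 to define maturity? That would preselect the outcome we want to measure. Dropping CD14 would instead admit conventional dendritic cells. Marker intensity can also shift overnight, so matching phenotypes makes common identity more likely without proving it.

We should specify CD14+CD1c+CD11c+ as the final gate for both preparations, with boundaries set from fluorescence-minus-one controls for each preparation. We can be fairly confident this is a better-matched comparison than CD14 alone, though marker changes during culture remain a risk.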